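Anyone studying Hydra would assume that more engulfing cups on its cells mean more fluid swallowed. Gadolinium produces extra cups, though, without detectably adding dye-filled vesicles. Perhaps the cups stall, or perhaps the dye goes unseen. The question is open.

My other reading concerned flies that fly poorly. As these mutants age, their flight-muscle nerves often keep or extend their branches while losing synaptic proteins. In both papers' subjects, a visible structure promises more than it delivers.

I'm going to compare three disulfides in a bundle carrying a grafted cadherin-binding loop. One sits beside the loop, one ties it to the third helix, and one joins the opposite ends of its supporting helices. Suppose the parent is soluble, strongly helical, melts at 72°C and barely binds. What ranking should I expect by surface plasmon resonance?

My instinct is to rank the remote link last, but that treats having a structure as having a working one. An outline can stay intact when the finer requirements fail. Helical signal is my cup count or branch length, and I have no measure of how often the loop is correctly placed. I may be overrating the parent, and so underrating the variant I'd drop first.

I can't honestly predict the order. A disulfide wholly within the scaffold can improve affinity more than tenfold and beat those at the motif, even in a parent this stable. It probably shifts the helices, though examples are too few to call it the favourite. I'll keep all three, scout them beside the parent from 5 nM to 50 µM, and refine each KD with its own twofold series. Affinity and off-rate will set the ranking.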